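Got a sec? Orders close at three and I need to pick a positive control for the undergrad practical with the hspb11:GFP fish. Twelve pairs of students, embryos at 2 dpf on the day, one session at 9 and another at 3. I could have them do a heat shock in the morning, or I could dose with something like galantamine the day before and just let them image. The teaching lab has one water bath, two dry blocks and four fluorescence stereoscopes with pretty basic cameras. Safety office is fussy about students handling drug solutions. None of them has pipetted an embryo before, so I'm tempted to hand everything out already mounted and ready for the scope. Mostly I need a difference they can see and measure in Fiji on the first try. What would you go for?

Order the galantamine hydrobromide and dose them yourself the day before. GFP takes hours to develop after heat shock, so the 9 o'clock group would see little, and washed embryos keep drug solutions away from students. Heating embryos already mounted in tricaine would probably show no induction even by 3, because mild heat appears to drive this reporter through muscle activity.

1. Pilot it once on the teaching scopes. I'd try 0.1, 0.3 and 1 mM galantamine in buffered E3 from about 24 hpf, then take the lowest dose giving an obvious difference in reasonably straight embryos.
2. Prepare five treated and five controls per pair, about 180 embryos including spares. Dechorionate before mounting.
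3. Wash three times and mount on their sides in 1% low-melt agarose with tricaine, making a fresh batch for each session. Leave tricaine out overnight, because it blocks induction by the drug too.
4. Put both groups in one dish so they can share a photograph. Lock exposure and gain, since auto exposure can hide the difference, and allow 15 minutes per pair.
5. Have students outline the trunk in Fiji, avoiding the yolk, and subtract background from the mean green intensity.

If the drug is late or disappoints, try an hour at 38°C the evening before, checking the response in advance. Heat the embryos free in E3 without tricaine, and anesthetize and mount them only for imaging. Save your pilot images as a backup dataset, and put out spare untreated embryos for pipetting practice while students wait for a scope.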